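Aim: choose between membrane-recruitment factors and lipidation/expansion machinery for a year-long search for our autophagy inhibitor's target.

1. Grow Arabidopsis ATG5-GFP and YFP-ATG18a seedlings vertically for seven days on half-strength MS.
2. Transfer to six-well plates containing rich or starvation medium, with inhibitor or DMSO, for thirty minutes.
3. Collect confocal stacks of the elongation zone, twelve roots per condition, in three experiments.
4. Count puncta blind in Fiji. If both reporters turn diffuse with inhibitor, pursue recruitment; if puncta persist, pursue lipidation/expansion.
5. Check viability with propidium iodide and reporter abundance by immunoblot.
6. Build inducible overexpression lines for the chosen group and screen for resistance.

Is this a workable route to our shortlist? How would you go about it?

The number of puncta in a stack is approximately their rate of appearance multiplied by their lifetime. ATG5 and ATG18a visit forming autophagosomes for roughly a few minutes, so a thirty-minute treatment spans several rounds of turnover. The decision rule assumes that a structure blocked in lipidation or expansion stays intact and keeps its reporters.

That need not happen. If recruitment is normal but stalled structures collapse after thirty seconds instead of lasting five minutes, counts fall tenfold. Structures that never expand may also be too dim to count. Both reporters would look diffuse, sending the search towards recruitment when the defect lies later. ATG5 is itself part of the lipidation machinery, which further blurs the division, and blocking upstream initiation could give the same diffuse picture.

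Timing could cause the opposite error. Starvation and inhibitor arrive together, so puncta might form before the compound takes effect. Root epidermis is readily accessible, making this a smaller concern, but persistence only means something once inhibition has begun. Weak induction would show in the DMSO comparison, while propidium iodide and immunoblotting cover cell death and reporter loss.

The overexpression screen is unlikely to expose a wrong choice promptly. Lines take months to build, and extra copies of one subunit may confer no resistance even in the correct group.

What, then, would separate unrecruited protein from protein on structures too dim to count? Faster imaging would not, because reporter spread over many tiny, stalled membranes may never rise above background. It would still sediment with those membranes, whereas soluble reporter would not.

Make two additions before choosing. First, homogenise identically treated roots without detergent, pellet membranes at 100,000 × g or more, and compare ATG5 and ATG18a between inhibitor and DMSO, normalised to a membrane marker. Second, measure ATG8 lipidation in the same thirty-minute samples, where a fall would also confirm that the compound has acted in time. Loss from the pellet with steady totals supports recruitment or an earlier step. Retention with reduced lipidation sends the search towards lipidation and expansion, even if every punctum has vanished.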